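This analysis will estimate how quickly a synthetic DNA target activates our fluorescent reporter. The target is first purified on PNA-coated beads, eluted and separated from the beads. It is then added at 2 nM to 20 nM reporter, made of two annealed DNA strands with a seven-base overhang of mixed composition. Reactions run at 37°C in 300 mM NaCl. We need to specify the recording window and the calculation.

Both reporter strands are DNA, and the PNA stays behind on the beads. Slow displacement, calling for a ten-base toehold and a wait of minutes to tens of minutes, arises when the input must remove DNA from a PNA strand. That does not happen here, so we will keep seven bases and plan around the usual 10⁶ M⁻¹s⁻¹. At reporter concentration R = 20 nM, 90% signal should take 2.3/(kR), or about two minutes. We will record every three seconds for ten minutes, fit a single exponential and report k = k_obs/R.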